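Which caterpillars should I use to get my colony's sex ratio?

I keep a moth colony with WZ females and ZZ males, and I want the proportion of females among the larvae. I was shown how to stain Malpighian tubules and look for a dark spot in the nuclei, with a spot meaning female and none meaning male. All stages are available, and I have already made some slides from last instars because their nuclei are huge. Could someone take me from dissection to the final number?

Use young larvae, around the third instar. That choice matters most. The spot is sex chromatin, made of W copies, and it does not always grow with the nucleus. Females of *Lobesia botrana* have an obvious body in the third instar, little or none in the biggest fifth-instar nuclei, and fragments as adults. Your rule could thus turn females into males on perfectly stained slides. Codling moths keep a large body, so you cannot extrapolate from a relative.

1. Set up controls of the same species and stage, sexed independently, for example by their gonads.
2. Dissect out the tubules, fix them briefly in Carnoy fixative, and stain with 1.5% lactic acetic orcein.
3. Examine many nuclei per animal. A consistent body means female, however small it is. Several small bodies can be normal in adult females.
4. Call a negative male only if the control females reliably show a body. Otherwise, write "undetermined".
5. Whenever you use late larvae, find the testes or ovaries during dissection, or rear the animals and sex the pupae or adults. On your existing slides, try the smaller nuclei, but this fallback is untested and negatives stay undetermined.
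6. With F females and U undetermined among N animals, report a female fraction between F/N and (F+U)/N. Do not discard the undetermined group, since it includes your males.
7. For a single estimate, score known females and males of that stage blind. The share of females detected is the sensitivity, s. Provided no known male scores positive, the female fraction is about F/(N × s). This will not sex any individual negative.

Getting 1:1 does not prove that the scoring worked. Nor is there a standard correction to borrow, because the known patterns are qualitative and rest on one colony or population per species. If your own last-instar control females show a conspicuous body, though, your present slides are fine to use.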